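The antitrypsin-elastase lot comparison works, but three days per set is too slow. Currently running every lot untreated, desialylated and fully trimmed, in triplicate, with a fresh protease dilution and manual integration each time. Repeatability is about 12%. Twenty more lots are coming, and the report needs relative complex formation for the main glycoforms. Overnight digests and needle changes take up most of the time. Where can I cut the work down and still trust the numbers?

I'd run all twenty lots untreated, keep the triplicates, and drop the routine digests. That removes the overnight step and two thirds of the runs. Untreated protein is also what the report should describe, since removing sugars merges glycoforms and can change how they react. In the M1V variant, desialylation or full trimming can erase core fucose's advantage in complex formation even though the fucose stays attached, so keep separate reference ratios for untreated and digested protein.

First, check in your existing data that the main glycoforms resolve untreated and give repeatable lot comparisons. Keep digests for assigning peaks in one reference lot and any lot with an unfamiliar profile. If important peaks overlap, report them as a group, or desialylate an aliquot after the reaction has finished, checking once that the complex survives.

Freeze single-use aliquots of one elastase stock and dilute one per session, keeping it on ice. Fix the incubation time and aim for about a third of the inhibitor reacting. Pull needles in batches and use one per lot, provided a blank shows no carryover between its three separate reactions. Batch-process with fixed deconvolution settings and integration windows, for example in UniDec, after checking against a few manual results.

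Run four or five lots daily in random order, with the reference at the start and end. At 12% repeatability, triplicate means have a standard error of about 7%, so lot differences below roughly 20 to 30% will be uncertain. Repeat borderline lots on another day.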